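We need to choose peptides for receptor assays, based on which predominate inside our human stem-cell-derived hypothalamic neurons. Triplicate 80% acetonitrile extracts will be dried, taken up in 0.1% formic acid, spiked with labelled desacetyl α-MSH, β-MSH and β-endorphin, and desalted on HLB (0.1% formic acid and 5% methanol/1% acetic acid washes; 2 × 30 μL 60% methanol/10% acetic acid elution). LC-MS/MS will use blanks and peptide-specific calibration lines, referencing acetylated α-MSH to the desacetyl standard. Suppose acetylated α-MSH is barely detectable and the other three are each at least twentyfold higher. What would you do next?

Let's follow an acetylated α-MSH molecule out of its secretory granule. It meets 80% acetonitrile, which precipitates most enzymes and largely stops processing. Its N-terminal acetyl group is a stable amide, so neither drying nor dilute acid will turn it into desacetyl α-MSH. While drying, it could stick to the tube or have its methionine oxidised, and our standards arrive too late to correct that. But the desacetyl form has the same sequence and sits in the same tube, so we expect similar losses. Close rankings against β-MSH and β-endorphin are less secure.

Now it lands on HLB. With one fewer positive charge, it holds on a little more tightly than its desacetyl standard, so the weak washes should leave it in place. Could it stay behind during elution? The volumes are small, but on a microelution bed, 60% methanol with 10% acetic acid should release both peptides well. To turn equal amounts into a twentyfold gap, we'd need to lose 95% of the acetylated form relative to its near twin. One acetyl group is unlikely to do that.

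Finally it enters the electrospray, at a different retention time and perhaps with different charge states. Its own calibration line handles the intrinsic response difference. The borrowed standard won't fully correct local matrix suppression, but twentyfold selective suppression after desalting is also unlikely.

So we'd take desacetyl α-MSH, β-MSH and β-endorphin forward as the predominant forms among those measured. We'd run concentration-response curves for the two MSH peptides at MC4R and MC3R, reading cAMP, with acetylated α-MSH as a reference agonist. We'd test β-endorphin at the μ-opioid receptor, reading inhibition of forskolin-stimulated cAMP. If we later want to claim that these are the signals the neurons release, we'd measure the medium after stimulation.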